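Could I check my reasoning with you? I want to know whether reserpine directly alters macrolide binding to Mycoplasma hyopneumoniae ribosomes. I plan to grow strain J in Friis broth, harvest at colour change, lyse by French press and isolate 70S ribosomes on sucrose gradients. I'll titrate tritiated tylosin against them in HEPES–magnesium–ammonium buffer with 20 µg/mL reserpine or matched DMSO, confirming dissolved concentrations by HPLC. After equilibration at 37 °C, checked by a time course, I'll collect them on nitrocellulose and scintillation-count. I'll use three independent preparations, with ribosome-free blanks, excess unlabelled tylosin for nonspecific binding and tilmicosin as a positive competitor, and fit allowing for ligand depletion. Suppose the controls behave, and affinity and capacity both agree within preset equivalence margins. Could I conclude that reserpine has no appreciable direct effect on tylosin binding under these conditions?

The counter sees tritium retained on a filter, so we need to consider whether those counts could stay the same while reserpine really changed binding. Tylosin sticking to nitrocellulose could swamp the ribosomal signal, but your ribosome-free blanks and excess unlabelled tylosin measure that background. Friis broth contributes serum proteins that can pellet with mycoplasmas and bind drugs. However, the gradient should remove most of them, and saturable, high-affinity binding displaced by tilmicosin points strongly to the ribosomal macrolide site.

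Next, we would get a convincing null if reserpine were never really in solution. It is poorly soluble, and 20 µg/mL is roughly 33 micromolar, so precipitation or loss to plastic is plausible. Your HPLC measurement addresses that directly. Reserpine retained on the filter might quench scintillation or add stray light, but that would tend to alter apparent capacity or the blanks. It would be unlikely to cancel a real effect across a whole titration.

Tylosin can bind slowly and tightly, which gives us two more ways to miss a change. The time course deals with incomplete equilibration. If ribosomes greatly exceeded the dissociation constant, the curve would mainly count sites and say little about affinity. A fit allowing for depletion would then return a wide affinity interval, which would fail your equivalence margins. Tilmicosin also shows that the assay can register competition, and slow dissociation favours keeping the complex intact during filtration.

Finally, reserpine can inhibit efflux pumps, but purified ribosomes have no compartment from which to pump tylosin, so transport cannot offset a binding effect. Purification might remove loosely associated factors, and translating ribosomes might behave differently, but your wording already limits the claim to these conditions.

I would go ahead as planned. With those results, the risk of a hidden, appreciable effect is low, and I would be confident concluding that reserpine at this concentration does not appreciably alter equilibrium tylosin binding to isolated strain J ribosomes.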